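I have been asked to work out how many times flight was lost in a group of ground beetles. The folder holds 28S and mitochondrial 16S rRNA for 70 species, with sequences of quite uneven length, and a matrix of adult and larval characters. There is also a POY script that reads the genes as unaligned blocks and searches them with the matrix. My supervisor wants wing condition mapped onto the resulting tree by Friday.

Before counting anything, I must lock the positions whose homology secondary structure establishes. Otherwise POY can rearrange nucleotides around morphological groupings, even with equal costs, and if unrelated flightless beetles look alike, several losses could become one.

I will fit the sequences to structural templates and enter the confident columns, gaps included, as prealigned. Only uncertain stretches stay unaligned, one per fragment, with non-homologous helices kept apart. Then I will map wings onto both the combined and the molecules-only trees. Locking sites does not guarantee accuracy, so I will report any difference between the counts.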